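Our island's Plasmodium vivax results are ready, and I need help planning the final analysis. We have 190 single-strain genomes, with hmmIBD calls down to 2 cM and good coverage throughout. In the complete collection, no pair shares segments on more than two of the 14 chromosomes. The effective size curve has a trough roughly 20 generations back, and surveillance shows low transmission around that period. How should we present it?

Immediate relatives share long segments across many chromosomes. Those segments, from ancestors less than 1.5 generations ago, can push an IBDNe curve down near generation 20 despite accurate calling. Sharing confined to two chromosomes at most means your collection lacks such pairs. Proceed with all 190 genomes at 2 cM, and present the trough, with its intervals, as consistent with the contraction suggested by surveillance. Experience elsewhere is mixed and each species needs a benchmark, so confirm that your settings recover a known history simulated for P. vivax.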